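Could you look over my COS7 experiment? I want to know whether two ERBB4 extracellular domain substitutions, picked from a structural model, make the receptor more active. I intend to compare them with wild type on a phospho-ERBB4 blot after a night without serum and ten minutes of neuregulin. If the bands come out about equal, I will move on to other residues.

Treat equal bands as "undetermined", because that short protocol can hide an activating variant. In COS7, even the activating S303F starts with only a slight excess over wild type, which becomes robust by four days without serum.

Set up extra dishes of both substitutions, wild type and S303F, and keep them serum-free for four days. Blot for phospho-ERBB4, total ERBB4 and a loading control, then compare phospho/total ratios to separate activation from receptor abundance. Keep both residues on your list until you have that blot with a clear S303F increase.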